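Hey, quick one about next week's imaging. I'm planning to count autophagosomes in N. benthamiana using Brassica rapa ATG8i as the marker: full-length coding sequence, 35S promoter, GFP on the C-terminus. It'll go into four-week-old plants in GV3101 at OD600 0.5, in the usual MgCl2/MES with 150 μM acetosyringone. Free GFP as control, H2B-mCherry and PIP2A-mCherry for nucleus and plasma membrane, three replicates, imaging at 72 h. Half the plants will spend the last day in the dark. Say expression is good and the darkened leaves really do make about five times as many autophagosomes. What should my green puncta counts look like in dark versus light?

Let's draw what makes ATG8 a marker. Its C-terminal glycine is joined to phosphatidylethanolamine, anchoring it in the autophagosome membrane. The standard reporter carries GFP on the N-terminus, so the label stays attached through that reaction. We have put GFP on the end that must be free.

Most ATG8s have a short tail that ATG4 removes to expose the glycine. Could ATG8i escape this? Isoforms of this type can end directly at the glycine and need no trimming, but adding GFP gives ours a tail again. The leaf's ATG4 will probably cut it off, leaving unlabelled ATG8i on autophagosomes and free GFP elsewhere. Any fusion that escapes cutting has its glycine blocked and cannot be lipidated. Either way, we lose the link between green signal and membrane anchoring, so this affects essentially the whole reporter pool. A little uncut fusion might aggregate or be recruited as cargo, but that would not give us a dependable count.

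We should therefore expect few green puncta in either condition, with no reliable fivefold increase in the dark, even though autophagosome numbers really rise. The cells should look much like the free GFP control, with diffuse cytoplasmic and nuclear fluorescence. Overlap with H2B or apparent overlap with PIP2A would not establish where ATG8i is.

Before imaging, we should reclone it as GFP-ATG8i with its native C-terminus, ideally alongside a terminal glycine-to-alanine mutant as a negative control. An anti-GFP blot of the current construct should show mostly free GFP near 27 kDa instead of the roughly 40 kDa fusion, and that would not be evidence of autophagic flux.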